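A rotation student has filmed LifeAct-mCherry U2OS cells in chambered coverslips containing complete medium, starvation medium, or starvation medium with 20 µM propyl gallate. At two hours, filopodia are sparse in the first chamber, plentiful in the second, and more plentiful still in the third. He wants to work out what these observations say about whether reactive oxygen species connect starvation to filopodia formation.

Suppose starved cells release superoxide, which crosses membranes poorly, and its product H₂O₂ enters and induces filopodia. Propyl gallate, mimicking superoxide dismutase, would then supply more signal, so its failure to inhibit cannot exclude ROS.

Three tests follow. Removing external H₂O₂ with 60 µg/mL catalase should suppress the starvation response. Giving fed cells 0.2 mM H₂O₂ for two hours should reproduce it. Catalase should also cancel propyl gallate's enhancement.

Passing these tests supports H₂O₂ mediation. The dismutase step remains inferred, since propyl gallate oxidizing in medium could also yield peroxide.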